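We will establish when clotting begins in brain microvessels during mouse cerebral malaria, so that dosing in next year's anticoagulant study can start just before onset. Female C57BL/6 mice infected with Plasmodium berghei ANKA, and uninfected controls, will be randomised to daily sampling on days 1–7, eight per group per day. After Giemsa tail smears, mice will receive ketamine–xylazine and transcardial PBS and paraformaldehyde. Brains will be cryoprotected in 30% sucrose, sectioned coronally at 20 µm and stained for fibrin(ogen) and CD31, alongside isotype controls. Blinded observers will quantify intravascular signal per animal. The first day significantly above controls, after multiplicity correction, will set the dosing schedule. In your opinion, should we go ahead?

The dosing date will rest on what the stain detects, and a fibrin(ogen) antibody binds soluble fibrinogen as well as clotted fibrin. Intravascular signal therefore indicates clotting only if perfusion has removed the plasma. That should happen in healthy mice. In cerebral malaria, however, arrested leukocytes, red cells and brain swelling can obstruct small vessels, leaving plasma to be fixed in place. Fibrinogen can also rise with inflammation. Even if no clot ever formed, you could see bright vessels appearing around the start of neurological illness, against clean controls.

Fibrin-specific staining would settle that, but only for material still in the brain. What else does a successful flush remove? Newly formed coagula are probably small, mobile or weakly attached, so they could wash out with the blood, leaving only established thrombi. Your first significant day would then mark when clots become firmly lodged, and perfused controls would give no warning. I cannot say how long that lag would be, but you risk starting the anticoagulant after clotting has begun.

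I would make two changes before going ahead. First, add unperfused infected and control brains each day, immersed in cold 4% paraformaldehyde for about 24 hours after the same short collection delay, and pilot this preparation. Second, count discrete, fibrin-specific aggregates, since retained plasma will stain for fibrinogen. Set dosing from the earliest excess in those unperfused brains.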